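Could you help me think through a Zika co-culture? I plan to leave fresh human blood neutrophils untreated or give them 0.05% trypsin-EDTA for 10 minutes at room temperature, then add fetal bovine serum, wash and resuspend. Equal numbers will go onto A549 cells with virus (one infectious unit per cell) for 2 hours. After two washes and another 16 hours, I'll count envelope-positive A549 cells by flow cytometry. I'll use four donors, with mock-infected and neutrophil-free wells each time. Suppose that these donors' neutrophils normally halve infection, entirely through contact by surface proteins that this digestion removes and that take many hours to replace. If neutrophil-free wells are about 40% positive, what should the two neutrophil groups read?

My first question is whether the assay has room to show a twofold change. With random infection, 40% positive corresponds to about 0.5 successful infections per cell, well short of saturation. Halving those events would give about 23% positive, close to the 20% from simply halving the percentage. A Zika replication cycle takes very roughly 12 to 24 hours, so at 18 hours I expect mostly first-round infection, with too little secondary spread to erase the difference.

Next I wonder whether trypsin could kill these short-lived cells, so that lost protection really reflects lost neutrophils. To mimic complete loss of activity, it would have to disable most of them before or during the two-hour contact. Ten minutes in 0.05% trypsin at room temperature is mild, and fresh neutrophils generally undergo apoptosis over roughly a day in culture. I would expect extra losses of perhaps a few percent, which would shift infection by a point or so. A viability stain when counting them would confirm that. Serum and washing also leave negligible active trypsin to affect the A549 cells or virus.

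Then I compare recovery with exposure. The proteins take many hours to return, whereas contact and virus entry occupy two hours, after which most neutrophils and free virus are washed away. Any remaining neutrophils might recover overnight, but they would be few, ageing and too late to block that entry. I would exclude them by scatter or CD45 so that they do not dilute the A549 count.

Under your assumptions, I expect about 20% envelope-positive A549 cells with untreated neutrophils and about 40% with trypsin-treated neutrophils, essentially matching the neutrophil-free wells. Mock-infected wells should sit at background.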